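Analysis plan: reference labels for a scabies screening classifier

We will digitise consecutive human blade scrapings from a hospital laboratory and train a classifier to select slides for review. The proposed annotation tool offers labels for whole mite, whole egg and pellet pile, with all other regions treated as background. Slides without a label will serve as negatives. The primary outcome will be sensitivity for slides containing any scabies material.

The proposed labels would assign fragment-only slides to the negative class in both training and test sets, hiding those misses from the sensitivity estimate. Roughly a third of slides with scabies material hold fragments without a whole mite or egg, presumably through blade damage and hatching. Only those with pellets would be labelled positive.

We will therefore pilot two further labels. Mite fragment will cover mouthparts, legs, body pieces, bristles and spines. Shell fragment will cover joined or single halves, slivers and scraps, with the last two requiring a second reading. Such labels can be applied in practice, but we do not assume that they identify more true cases than ordinary annotation.

To measure the loss in our material, a blinded second reader will list every feature on consecutive slides, including negatives, until 30 to 50 routine positives are covered. If no routine negative holds fragments agreed by two readers, the original labels will stand. Otherwise we will adopt all five, count fragments as positive, tabulate treated patients separately, and report sensitivity with and without fragment-only slides.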